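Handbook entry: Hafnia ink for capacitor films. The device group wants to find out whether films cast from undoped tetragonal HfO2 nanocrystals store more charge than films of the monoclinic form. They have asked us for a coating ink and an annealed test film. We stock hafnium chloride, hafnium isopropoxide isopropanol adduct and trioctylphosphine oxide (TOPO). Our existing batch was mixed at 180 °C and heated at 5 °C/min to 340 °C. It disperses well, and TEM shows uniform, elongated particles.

Make a new batch by adding the solid precursors to TOPO that is already at 340–390 °C. The existing procedure gives monoclinic rods, so its product belongs in the control film. Crystals probably nucleate during the climb from 200 to 340 °C, where growth along one axis is favored. Hot addition skips that window and gives small, rounded tetragonal crystals.

1. In a glovebox, mix 2 mmol of HfCl4 (0.64 g) with 2 mmol of the isopropoxide adduct (0.95 g). Seal the powder in a glass transfer vessel that fits the flask, because both solids react with moisture.
2. Heat 10 g of degassed TOPO alone under argon in a 100 mL three-neck flask to 340 °C. Choose 390 °C for slightly smaller particles of the same phase. Wait for the full temperature, since this step decides the outcome.
3. Stir vigorously and tip in all the powder at once against an argon counterflow. Use a shield and vent into the hood, because flammable and corrosive vapors can evolve quickly.
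4. Hold at temperature. Start with two hours and refine this with aliquots, as that time is borrowed from the ramped synthesis.
5. Cool to about 80 °C and wash with acetone to remove excess TOPO.
6. Check the phase by X-ray or wide-area electron diffraction. Report that tetragonal and cubic hafnia are hard to distinguish at this size.
7. Measure a few hundred particles by TEM at low dose, since intense imaging can turn them monoclinic. Expect dots of roughly 3–4 nm with an aspect ratio near 1.3. A ratio of 2 or more calls for checking the addition temperature.
8. Disperse the dots and cast the film. Repeat diffraction after ligand removal and annealing, because survival of the phase through processing is untested. Only then can the electrical results be assigned to a phase.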